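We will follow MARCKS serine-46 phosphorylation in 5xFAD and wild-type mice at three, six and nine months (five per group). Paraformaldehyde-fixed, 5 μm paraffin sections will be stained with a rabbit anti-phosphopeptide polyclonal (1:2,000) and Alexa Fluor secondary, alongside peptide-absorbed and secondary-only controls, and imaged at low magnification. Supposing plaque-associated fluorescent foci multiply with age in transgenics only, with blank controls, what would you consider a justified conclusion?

You could justifiably conclude that phospho-Ser46 MARCKS immunoreactivity accumulates around plaques with age in 5xFAD mice, with no comparable change in wild-type animals between three and nine months.

The age-matched wild types separate the effect of the transgenes from ordinary ageing. Blank secondary-only sections exclude plaque autofluorescence and secondary antibody binding, while loss of staining after absorption shows that the signal depends on antibodies that recognise the immunising peptide. Five mice per group is reasonable for a contrast this marked, provided that each mouse counts as one observation.

Because the foci follow plaques, I did consider whether the antibody could be binding aggregated amyloid-beta itself. General stickiness of rabbit IgG would persist after peptide absorption, so your control argues against that. What remains is true cross-reactivity through the peptide-binding site, which absorption would also block. That would require amyloid-beta to mimic an unrelated phosphopeptide well enough to stain at 1:2,000, and nothing here suggests that it does. Plaques are also ringed by dystrophic neurites and reactive glia, plausible locations for a phosphorylated, membrane-associated signalling protein. I would therefore keep the straightforward interpretation.

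Report the number of foci per unit area, or the stained area fraction, in matched regions at each age. At this magnification, “plaque-associated” is the right description, and the finding is that these sites become more numerous as pathology advances.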